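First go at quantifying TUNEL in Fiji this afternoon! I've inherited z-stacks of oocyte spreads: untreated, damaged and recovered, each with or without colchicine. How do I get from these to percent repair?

Measure background-corrected TUNEL intensity over the chromosomes, then calculate percent signal lost as 100 × (damaged − recovered) / (damaged − untreated), using group means. Values of 100 damaged, 40 recovered and 10 untreated give 67%. This estimates repair only where chromosome structure is preserved, which it may not be after recovery in colchicine.

- Open the raw files with Bio-Formats, and check that acquisition settings match and the signal isn't saturated.
- Use Image > Stacks > Z Project with Sum Slices, covering all the chromosomes with the same number of slices each time.
- Threshold the DNA channel (Otsu is a good start), then use Edit > Selection > Create Selection and add it to the ROI Manager. Check that fragments are included.
- Apply that selection to the TUNEL channel, measure area and mean, and subtract the mean of a nearby empty region. If areas differ, use total signal (corrected mean × area).
- Average the oocytes within each experiment, and calculate the percentage separately with and without colchicine, each against its own controls. Use independent experiments as your n.

Before comparing groups, count fragments and, if these are metaphase I spreads, score the fraction of cross-shaped bivalents. Damaged mouse bivalents recovering in nocodazole become disorganised and lose TUNEL signal while breaks persist, probably because the enzyme can't reach them. Colchicine may do likewise, even if its untreated and freshly damaged controls look fine. If the recovered spreads are disorganised, report their lower signal as probable under-labelling. Claiming better repair would need comet assays.

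Try three images with the macro recorder running, then batch the rest, saving the selections. Plot every oocyte first, because the percentage is unreliable if damaged and untreated values are close.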